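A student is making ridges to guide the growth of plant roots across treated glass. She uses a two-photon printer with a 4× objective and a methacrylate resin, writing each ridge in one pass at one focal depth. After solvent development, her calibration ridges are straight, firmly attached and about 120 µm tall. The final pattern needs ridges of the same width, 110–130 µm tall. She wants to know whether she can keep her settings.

**1. When does the height of one developed layer give a misleading idea of a finished print?**

It misleads when it is used to choose the distance between stacked layers. With low-magnification optics, layers can overlap on paper and still distort or come apart during development, perhaps because they meet at poorly cured edges. Such builds can need spacing several times tighter, which has to be found by developing multilayer blocks.

**2. Does that concern apply to these ridges?**

It does not, because each ridge is written at one focal depth. There are no joints between layers and no vertical spacing to select. Her calibration ridges are the same kind of object as the product, and they have already been through the solvent, so their height answers her question directly.

**3. How should she proceed?**

She should print the pattern with the same power, speed, focus position, glass treatment and development, expecting ridges about 120 µm tall. A routine check of height and attachment across the finished slide is enough. A series of stacked blocks would add nothing useful.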